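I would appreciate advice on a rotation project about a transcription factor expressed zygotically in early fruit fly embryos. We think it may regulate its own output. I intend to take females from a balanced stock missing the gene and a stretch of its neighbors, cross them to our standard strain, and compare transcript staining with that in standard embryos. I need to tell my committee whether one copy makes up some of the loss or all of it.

Keep that cross and set up its mirror image, with deletion males and standard females. The distinction your committee wants can turn on which parent supplies the deletion. For snail, switching from father to mother lifts the one-copy to two-copy ratio by about 0.25, enough to move the verdict from "some" to "all." Your gene may behave similarly, and a second cage will tell you.

Use the same standard females to produce your two-copy controls. Collect all groups at one stage and stain them in one session. Include genotyped two-copy siblings from the deletion crosses, since they reveal changes in signal that occur with both copies present.

Work out R separately for each direction by dividing average one-copy intensity by average two-copy intensity. A value of 0.5 means nothing is made up, a value of 1 means everything is, and 2R − 1 gives the fraction.

Matching ratios let you quote either. Otherwise, show the committee both, lean for the present on the deletion-father result, and verify it by deleting only your gene before you settle on "some" or "all."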